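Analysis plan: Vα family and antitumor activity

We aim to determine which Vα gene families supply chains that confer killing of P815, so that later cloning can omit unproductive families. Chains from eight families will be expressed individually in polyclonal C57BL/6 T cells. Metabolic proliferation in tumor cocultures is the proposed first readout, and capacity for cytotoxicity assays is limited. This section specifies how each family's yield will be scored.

Tumor-stimulated proliferation alone misses roughly half the killers in this system and could make a productive family look empty. Because the missed chains respond to splenocytes sharing P815's haplotype, every chain will be assayed against both tumor and H-2d splenocytes. Chains significantly exceeding background, untransduced and vector-only controls with either stimulator will undergo cytotoxicity testing. Each family's minimum yield will be the proportion of its chains confirmed to kill P815 above controls while sparing syngeneic tumor. Before omitting any family, we will test its remaining chains directly for killing.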